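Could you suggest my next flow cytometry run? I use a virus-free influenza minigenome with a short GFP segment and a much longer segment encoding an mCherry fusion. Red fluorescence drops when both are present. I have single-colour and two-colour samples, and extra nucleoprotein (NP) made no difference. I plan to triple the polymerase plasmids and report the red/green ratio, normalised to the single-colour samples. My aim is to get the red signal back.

Include samples with polymerase and NP tripled together. Extra polymerase by itself can dim both colours, red most, while your normalised ratio rises because the red-only reference has dropped. NP may matter once polymerase increases.

Compare baseline, NP only, polymerase only and both, holding total DNA constant and repeating the single-colour samples for each. With fixed detector settings, divide red intensity in two-colour samples by its baseline value. Only an increase there counts as recovery. This expectation rests on one luciferase system, so check it in a replicated cytometry pilot.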